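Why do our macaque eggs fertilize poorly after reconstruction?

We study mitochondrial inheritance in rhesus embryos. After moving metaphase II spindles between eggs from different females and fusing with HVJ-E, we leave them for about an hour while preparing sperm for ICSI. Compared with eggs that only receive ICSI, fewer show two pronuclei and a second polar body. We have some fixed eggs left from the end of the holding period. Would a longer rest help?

A longer rest could make things worse. In mice, spindle replacement can itself start activation, even with HVJ-E, allowing chromosomes to separate before any sperm is present. Stain your fixed eggs for DNA and tubulin. Anaphase or telophase figures would suggest the same problem.

If you find them, prepare sperm beforehand and pilot ICSI as the first step. The mouse procedure, which can fertilize nearly as well as plain ICSI, goes like this.

1. Deposit sperm in the intact recipient, far from the spindle.
2. Start a 5–10 minute incubation in 2.5 µM cytochalasin B right away.
3. Extract the recipient spindle and aspirate the replacement.
4. Treat half the karyoplast with HVJ-E for 40–60 seconds, then press it onto the egg inside the zona for 3–5 minutes.
5. Wash out the drug carefully after fusion.

Reports from different labs disagree, and neither this order nor these doses can be assumed to suit macaques. Split sibling eggs between both orders and ICSI alone, comparing normal zygotes per egg reconstructed, or per egg injected for controls.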